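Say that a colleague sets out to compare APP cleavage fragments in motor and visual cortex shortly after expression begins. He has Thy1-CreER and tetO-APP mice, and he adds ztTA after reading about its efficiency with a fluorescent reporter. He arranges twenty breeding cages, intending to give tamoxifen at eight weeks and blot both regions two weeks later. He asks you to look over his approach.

He should replace ztTA with ROSA-LNL-tTA. With his driver and responder, ztTA yields no detectable human APP in young adult cortex after tamoxifen, so the fragment comparison would have nothing to rest on. The failure is unexplained, and reporter efficiency does not predict it. ROSA-LNL-tTA takes total APP to two or three times the normal level.

He should also start small, probing cortex from about four induced and four uninduced triples with 6E10, alongside positive and nontransgenic lysates. Once he sees sufficient APP that depends on tamoxifen, he can fill the twenty cages.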